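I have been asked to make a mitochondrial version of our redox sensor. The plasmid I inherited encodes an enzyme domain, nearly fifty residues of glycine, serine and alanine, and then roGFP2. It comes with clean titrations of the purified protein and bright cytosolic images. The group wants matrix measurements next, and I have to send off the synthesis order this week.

My first impulse is to add a presequence and leave the rest alone. But none of those data test import. In fusions of NADPH-thioredoxin reductase C to roGFP2, a 45-residue flexible linker can leave the protein in the cytosol despite its presequence, while 30 residues allows targeting without sacrificing the NADPH response. My linker is in the worrying range.

So my lead construct gets 30 residues and the ordinary cytochrome c oxidase subunit 8 presequence. I will order the original and an intermediate length with that same presequence. I need the comparison because the evidence comes from a single sensor, the mechanism is unknown, and my domains might need more slack. A stronger presequence would be a guess, so it can wait.

I will image all three against a mitochondrial marker and keep one that both localizes and responds to its analyte. Dithiothreitol and peroxide cannot establish that response, because they act on roGFP2 anyway. The inactive control gets the chosen linker, and then I can calibrate in mitochondria with untreated cells alongside.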